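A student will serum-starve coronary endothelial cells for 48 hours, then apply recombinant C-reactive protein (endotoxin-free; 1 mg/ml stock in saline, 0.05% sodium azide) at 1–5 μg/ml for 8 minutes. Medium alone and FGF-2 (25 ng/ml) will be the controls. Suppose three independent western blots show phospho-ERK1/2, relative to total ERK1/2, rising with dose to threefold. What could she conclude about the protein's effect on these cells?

Let's list what the treated cells receive that the medium-only cells don't: CRP, a little saline and sodium azide. Starvation is shared, and endotoxin is excluded. The saline is at most 0.5% of the volume, which is negligible. Azide deserves more thought, because it rises in step with CRP, so neither the dose response nor the FGF-2 control separates the two.

We can work out the exposure. A 0.05% solution is about 7.7 mM, and we dilute it 1,000- to 200-fold, giving roughly 8–38 µM. Could that triple ERK phosphorylation in eight minutes? Producing acute energy stress in intact cells usually takes millimolar azide, often with glycolysis blocked too. We might get slight respiratory inhibition here, but endothelial cells make most of their ATP by glycolysis, and withdrawing serum leaves their glucose in place. Micromolar azide can also yield nitric oxide through catalase, which matters in vessel relaxation assays. Getting from there to a rapid threefold ERK response is much less plausible, so azide is an unlikely main cause.

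Next we ask whether handling cancels. A medium change or a spell out of the incubator can activate ERK within minutes, but the medium-only wells share that disturbance when treated alongside the others, and it would not track dose. Total ERK should barely change in eight minutes, so our denominator is sound.

She can reasonably conclude that CRP at 1–5 µg/ml produces a rapid, dose-dependent rise in ERK1/2 phosphorylation, up to about threefold, in these serum-starved coronary endothelial cells. A well containing 38 µM azide would cheaply confirm the attribution, and we would expect it to look like medium alone. The blots do not identify the receptor or show that proliferation or inflammation follows.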